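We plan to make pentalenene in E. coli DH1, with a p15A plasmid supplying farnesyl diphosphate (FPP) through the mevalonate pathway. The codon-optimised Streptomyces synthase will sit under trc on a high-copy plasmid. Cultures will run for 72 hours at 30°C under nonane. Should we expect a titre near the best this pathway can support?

**Best answer:** Rare codons are the usual worry with a Streptomyces gene, but yours is optimised. Look instead at the layout, in which a whole added supply line ends at one enzyme.

When a final step can't keep pace, it caps output, and the waiting intermediate may also inhibit the steps that make it. Here that intermediate is FPP, which inhibits mevalonate kinase, so a synthase shortage probably costs you twice. Expect roughly a third of the attainable titre, which you could easily blame on the pathway.

Even on a high-copy plasmid, trc can make too little synthase. Put the gene alone under T7 on a ColE1-type plasmid, and use DH1(DE3), because plain DH1 lacks T7 RNA polymerase. Keep the upstream genes under a moderate promoter such as lacUV5. Threefold gains aren't universal, and plant α-isocomene synthase gains only about a fifth, so run trc alongside in the same host and compare at 24, 48 and 72 hours.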